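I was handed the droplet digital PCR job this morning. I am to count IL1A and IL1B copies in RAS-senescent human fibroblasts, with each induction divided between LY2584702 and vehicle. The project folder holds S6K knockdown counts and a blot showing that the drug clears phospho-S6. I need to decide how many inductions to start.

I shouldn't borrow the knockdown effect. Depleting either kinase lowers cytokines while mostly sparing phospho-S6, and this drug clears phospho-S6 while mostly sparing these transcripts. Counting droplets won't change that biology. I'll assume a 20% drop, or 0.32 log2 units, knowing it might be undetectable. That is a guess from narrow evidence, so I'll pilot the drug and find s, the standard deviation of paired differences in log2 normalized counts. Then I'll start about 9.5(s/0.32)² + 3 inductions, for 80% power at two-sided α = 0.025 per gene.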